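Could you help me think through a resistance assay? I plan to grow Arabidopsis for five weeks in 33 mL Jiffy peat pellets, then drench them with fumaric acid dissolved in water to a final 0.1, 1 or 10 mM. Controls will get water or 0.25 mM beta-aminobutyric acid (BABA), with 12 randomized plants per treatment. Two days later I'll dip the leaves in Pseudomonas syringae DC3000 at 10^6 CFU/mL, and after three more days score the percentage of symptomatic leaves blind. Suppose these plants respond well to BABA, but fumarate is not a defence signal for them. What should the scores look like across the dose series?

The scores should be essentially flat, with 0.1, 1 and 10 mM fumaric acid all close to the water control and only BABA giving clearly fewer symptomatic leaves.

The one thing I would wonder about is whether acidity could stress the roots enough to induce resistance by itself, since 10 mM fumaric acid in plain water is around pH 2.5. However, that dose in a 33 mL pellet is only 0.33 mmol, or about 0.7 milliequivalents of acid, and several grams of limed peat have a buffering capacity of roughly a few milliequivalents. The top dose should therefore cause a modest, temporary dip in pH, which fades as microbes consume the fumarate. The lower doses will barely register. That is unlikely to protect leaves challenged two days later.

With 12 plants per group, expect the means to wander by perhaps ten percentage points, without a consistent dose trend. Analyse with the plant as the unit. A clear BABA effect alongside that flat series would make this an informative negative result.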